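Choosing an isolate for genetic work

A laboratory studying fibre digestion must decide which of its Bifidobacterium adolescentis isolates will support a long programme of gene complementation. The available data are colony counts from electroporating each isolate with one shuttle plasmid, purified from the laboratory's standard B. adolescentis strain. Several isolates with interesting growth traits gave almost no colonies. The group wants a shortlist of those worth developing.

Every count depends on DNA carrying one strain's methylation. Even within a species, that pattern can leave restriction sites exposed and make plasmid perform worse than unmethylated DNA, possibly because some enzymes cut methylated targets. The shortlist could therefore exclude workable isolates. Before ranking them, prepare the plasmid in dam⁻ dcm⁻ E. coli and repeat the electroporations. Use a Bifidobacterium donor only if it derives from the recipient or is verified to match. The penalty's frequency is unknown, so compare equal amounts of both preparations in triplicate to learn which isolates were affected.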